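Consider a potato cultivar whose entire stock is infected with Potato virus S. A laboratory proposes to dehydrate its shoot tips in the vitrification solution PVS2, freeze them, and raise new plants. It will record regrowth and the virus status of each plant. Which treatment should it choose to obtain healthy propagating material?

Grow shoots on 100 mg/L ribavirin for four weeks, then freeze their tips after 60 minutes in PVS2. Roughly 10–30% regrow, and most regenerants are clean. Heat pretreatment is the second choice. Without pretreatment, ordinary or shortened exposures leave the virus, so optimizing regrowth fails.

Where freezing must suffice, compare the usual exposure with 135 minutes, using many tips. The latter loses at least 95% and, on scant evidence, occasionally yields a clean plant. Pretreat whenever possible, and accept only plants negative by RT-qPCR at three months and again after three greenhouse months.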